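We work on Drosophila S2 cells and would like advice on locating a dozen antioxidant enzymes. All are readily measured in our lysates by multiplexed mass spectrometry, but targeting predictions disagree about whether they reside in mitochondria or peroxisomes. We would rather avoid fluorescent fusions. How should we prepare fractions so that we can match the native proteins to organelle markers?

Most people would reach for an equilibrium gradient, because these organelles contaminate each other's pellets. Yet they can band close together in 8–18% iodixanol, while their proportions across many impure pellets differ clearly. Size is the likely reason, since a particle twice as wide sediments four times as fast, other things being equal.

Try sequential pelleting first. Disrupt the cells gently in detergent-free isotonic sucrose and discard the 200 × g pellet. Spin the supernatant nine times, harder each time, finishing around 120,000 × g. Quantify all nine pellets and the remaining liquid in one multiplex per replicate. Express each protein as a share of its total, then compare whole profiles with markers.

Include endoplasmic reticulum, plasma membrane and lysosome markers. The reticulum is easily confused with peroxisomes or plasma membrane, and lysosomes with mitochondria. Merge any classes that remain inseparable.

I can't promise this for flies. Pelleting's edge is known from one human line, and reports vary: denser iodixanol after pelleting separates mouse liver peroxisomes well, beneath the mitochondria. Confirm both organelles' marker profiles in a small S2 preparation.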